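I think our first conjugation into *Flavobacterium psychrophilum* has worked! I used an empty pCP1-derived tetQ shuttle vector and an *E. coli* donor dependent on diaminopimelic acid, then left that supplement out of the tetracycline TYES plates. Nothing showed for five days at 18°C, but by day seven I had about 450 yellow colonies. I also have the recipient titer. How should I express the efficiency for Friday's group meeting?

Those 450 colonies are not yet evidence of transfer. On this medium, recipients alone can give that many by days 6–7, and starving the donor does not stop them. Report the outcome as undetermined.

Repeat with aac(6′)-aph(2″) replacing the tetQ coding sequence, selecting on 10 µg/mL gentamicin. Treat a mating with plasmid-free donor identically to check your strain. Expect real colonies in 3–4 days and none on the control. Restreak, extract plasmid, and only then divide colonies times the fraction confirmed by the viable recipients plated.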